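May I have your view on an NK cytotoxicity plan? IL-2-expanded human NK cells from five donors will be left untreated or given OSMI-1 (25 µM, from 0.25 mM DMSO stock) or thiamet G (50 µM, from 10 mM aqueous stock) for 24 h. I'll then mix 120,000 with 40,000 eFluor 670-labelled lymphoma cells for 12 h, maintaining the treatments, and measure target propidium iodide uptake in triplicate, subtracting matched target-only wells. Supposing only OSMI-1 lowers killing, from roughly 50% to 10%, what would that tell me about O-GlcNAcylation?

Let's start with what goes into each well. Going from 0.25 mM to 25 µM is only a tenfold dilution, so our OSMI-1 cultures contain 10% DMSO. The untreated and thiamet G cultures contain none. NK cultures are usually kept near 0.1–0.5%, and we are holding these at freezing-medium strength for 36 hours at 37°C.

Could we simply be losing effectors? To take killing from 50% to 10%, we would need to kill or disable most of them, and this much DMSO can readily do that. Recounting live cells before mixing would not rescue the comparison, because the survivors would be impaired and remain in solvent for another 12 hours.

Do our target-only wells help? They account for direct lymphoma death, but cannot correct for damage to NK cells. If DMSO also raises background propidium iodide uptake substantially, subtraction leaves less room to detect killing, further shrinking the apparent response.

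So this result would tell us essentially nothing about O-GlcNAcylation. Solvent toxicity is the likeliest explanation, and we would expect 10% DMSO alone to cause a similar collapse. The unchanged thiamet G arm fits that reading too. Let's make a 25 mM OSMI-1 stock, dilute it 1:1,000, and match 0.1% DMSO across every arm, including target-only wells. We should then check NK viability at 24 and 36 hours, add equal live numbers, and confirm that O-GlcNAc falls. If killing still drops with healthy effectors, we have evidence that O-GlcNAc transferase activity supports killing, with inhibitor washout helping to separate NK effects from target effects.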